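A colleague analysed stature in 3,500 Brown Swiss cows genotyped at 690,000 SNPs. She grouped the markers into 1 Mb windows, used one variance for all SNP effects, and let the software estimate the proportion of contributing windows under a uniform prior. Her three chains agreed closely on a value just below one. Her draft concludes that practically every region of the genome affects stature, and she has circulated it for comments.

This run cannot support that conclusion. With about 200 SNPs per cow, the model can include nearly all windows even when few hold causal variants, probably because dense markers absorb residual noise. All three chains can share that bias. Giving each window its own variance would only tie the proportion to its initial value, since shrinking a window and excluding it become interchangeable.

She should re-estimate the proportion on about 50,000 evenly spaced SNPs, retaining the windows and the single variance. She should allow about ten expected SNP effects per included window and start chains at 0.04 and 0.4.

The evidence for this remedy is limited to simulation, and small samples can inflate even a thinned estimate. She should therefore confirm recovery of known proportions simulated on her cows' genotypes. Failing that, she can thin further or present several assumed values.

If the checks pass, she should lock the proportion at the pilot's posterior mean and restore all markers, with two expected effects per included window and a recalculated variance prior. Repeating at the pilot's credible limits will show which conclusions hold.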